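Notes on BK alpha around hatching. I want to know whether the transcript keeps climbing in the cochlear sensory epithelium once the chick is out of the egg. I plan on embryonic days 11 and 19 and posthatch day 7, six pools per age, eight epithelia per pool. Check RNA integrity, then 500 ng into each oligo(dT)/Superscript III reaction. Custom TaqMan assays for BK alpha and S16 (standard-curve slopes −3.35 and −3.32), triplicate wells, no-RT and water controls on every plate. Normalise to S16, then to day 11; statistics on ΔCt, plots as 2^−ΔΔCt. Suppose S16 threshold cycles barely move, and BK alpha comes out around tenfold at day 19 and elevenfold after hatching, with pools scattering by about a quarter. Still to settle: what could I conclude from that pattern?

BK alpha mRNA rises about tenfold between embryonic days 11 and 19, then levels off, with no detectable further climb by posthatch day 7.

With 25% scatter and six pools per age, the posthatch/day 19 ratio of 1.1 has a rough 95% interval of 0.8 to 1.5. A modest rise remains possible, but another doubling is excluded.

Could unequal amplification distort this? The slopes give efficiencies of about 99% and 100%, which shifts a tenfold estimate by only about 2%. RNA input is identical and S16 is steady, so reverse transcription is behaving comparably across ages. Most of the increase is in place before hatching.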